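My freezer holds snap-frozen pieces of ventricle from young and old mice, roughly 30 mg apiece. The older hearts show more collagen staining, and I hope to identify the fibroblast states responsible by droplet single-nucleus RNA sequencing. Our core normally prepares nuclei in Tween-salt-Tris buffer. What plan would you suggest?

Follow the core's procedure. Detergent becomes a liability in fragile material such as frozen shrimp hepatopancreas, where thawing alone sets nuclei loose. Ventricle is tough muscle that holds on to its nuclei after thawing, so detergent still has work to do.

Chop on ice for up to ten minutes with 0.03% Tween-20, then filter, wash and pellet at 500 g for five minutes at 4°C. Inspect one stained preparation for release and integrity. Then run both ages together, subcluster the fibroblasts and compare their states using mice as replicates.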